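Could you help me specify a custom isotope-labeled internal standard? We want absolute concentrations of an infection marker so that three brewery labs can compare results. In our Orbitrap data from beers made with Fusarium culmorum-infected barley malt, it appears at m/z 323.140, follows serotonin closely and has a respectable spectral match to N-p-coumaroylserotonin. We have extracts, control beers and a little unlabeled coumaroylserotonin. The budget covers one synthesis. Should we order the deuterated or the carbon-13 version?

Hold the order until you have checked whether your beer peak gives its acyl ion at 131.050 or 147.044. In beer of this kind, the feature can carry cinnamoyl, the lighter ion, with the extra oxygen on the amine half. It then has exactly the mass of coumaroylserotonin, and can still follow serotonin and earn a respectable match. You would be paying to label a different compound, and all three labs might monitor a transition that misses the marker.

1. Start with the spectra you already own. Subtract the acyl ion from the calculated precursor, 323.139. Cinnamoyl at 131.049 leaves 192.090, corresponding to oxygenated serotonin or an isomer. Coumaroyl at 147.044 leaves serotonin, 176.095. Caffeoyl at 163.039 leaves tryptamine, 160.100.

2. Add your unlabeled compound to an extract and compare it with an unspiked portion. If it elutes separately and has a different acyl ion, drop both versions of the proposed synthesis. This test matters because the cinnamoyl assignment has not been established across cultivars or fungal isolates.

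3. Look slightly later in the run for 307.144, tentatively cinnamoylserotonin. Fragments at 131.050, 103.055 and 77.039, with 177.103 from loss of 130.042, would support a family of cinnamoyl amides.

4. If the marker is cinnamoyl, give the labs 323.1 → 131.05, with 103.05 and 77.04 as candidate qualifiers. Have each optimize collision energies on infected-malt beer extract and keep 323.1 → 147.04 during development.

5. Verify that the selected signals coelute with the Orbitrap feature under the same chromatography and exceed those in control beer.

6. Compare relative responses against a shared pooled extract, reporting a putative oxygenated cinnamoyl-serotonin derivative.

Absolute concentrations must wait for a matching standard. The fragments do not fix the amine's structure or oxygen positions, so confirm an unlabeled candidate before paying for labels. If your peak does match coumaroylserotonin in retention and fragments, choose carbon-13, which generally coelutes with the analyte more closely than a deuterated version.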